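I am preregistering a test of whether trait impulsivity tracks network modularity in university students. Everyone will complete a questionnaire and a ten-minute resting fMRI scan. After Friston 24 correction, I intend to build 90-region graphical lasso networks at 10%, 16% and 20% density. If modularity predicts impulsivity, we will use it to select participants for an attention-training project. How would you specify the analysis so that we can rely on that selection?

Your selection depends on what modularity is picking up. In young adults processed this way, global metrics from graphical lasso remain correlated with head movement between about 5% and 25% density, which covers all three of your choices. If impulsive students fidget more, you could end up recruiting on fidgeting.

Preregister two pipelines. Keep your present one, and add a second that regresses the brain-wide mean series out of each region before the networks are estimated. That step loosens the link with movement. Do not substitute a 91st node holding the mean, as this has no effect on the link.

Under each pipeline, correlate modularity with mean framewise displacement across students, with confidence intervals. You can do without regression only if the original pipeline gives tight intervals around zero. Otherwise, favor regression wherever it shrinks the correlation.

Cleaner motion figures do not establish a truer network, so report both impulsivity estimates and any movement dependence left over. Make recruitment by modularity conditional on the association holding up after regression.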